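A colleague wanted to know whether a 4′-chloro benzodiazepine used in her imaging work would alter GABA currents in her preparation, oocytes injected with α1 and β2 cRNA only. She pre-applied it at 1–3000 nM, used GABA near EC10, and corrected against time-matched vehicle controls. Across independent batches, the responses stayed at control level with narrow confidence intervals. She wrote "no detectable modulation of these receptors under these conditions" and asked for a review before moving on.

Her conclusion is sound. A flat curve needs a second look when potentiation through the classical benzodiazepine site could be offsetting inhibition somewhere else, and a 4′ halogen would ordinarily raise that suspicion. In such a case, one repeats the full curve with flumazenil and looks for currents below the GABA-plus-flumazenil baseline.

However, the classical site lies between an α and a γ subunit, and her oocytes received only α1 and β2. They have no classical site, so there is no potentiation from it to conceal anything and none for flumazenil to remove. Inhibition of these receptors should already have shown itself as a falling curve in her existing recordings.

The ordinary checks are therefore enough. Low GABA left room to see potentiation, pre-application gave the compound time to act, the vehicle controls accounted for rundown, and the intervals are narrow. She can keep her sentence, state the subunits and concentration range beside it, and proceed with the imaging. The claim covers her α1β2 preparation and should not be extended to receptors containing γ2.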